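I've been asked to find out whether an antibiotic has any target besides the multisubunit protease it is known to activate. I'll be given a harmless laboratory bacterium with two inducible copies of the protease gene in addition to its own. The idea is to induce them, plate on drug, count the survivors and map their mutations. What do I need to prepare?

The drug activates a protein built from many subunits, and that changes what I expect from spare genes. In Bacillus subtilis, two extra expressed clpP copies leave acyldepsipeptide resistance at about the single-copy frequency, with one copy mutated per clone. Multiplying three per-copy frequencies would badly underestimate those colonies. The effect isn't established beyond that system, but the single-copy frequency is my planning default.

First I'll plate independent cultures of the parent and the induced strain at the same multiple of each one's minimal inhibitory concentration. Similar counts per viable cell will mean the extra genes aren't hiding target mutations.

I also need target protein levels with and without inducer and drug. Acyldepsipeptides induce native clpP until it far outproduces both added copies, so a drug-free measurement could mislead me.

Native-copy clpP mutants are the most resistant, while added-copy mutants are intermediate, so a middling isolate won't count as evidence of another target. I'll order primers for all three copies and their promoters, and sequence each resistance class before searching the genome.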